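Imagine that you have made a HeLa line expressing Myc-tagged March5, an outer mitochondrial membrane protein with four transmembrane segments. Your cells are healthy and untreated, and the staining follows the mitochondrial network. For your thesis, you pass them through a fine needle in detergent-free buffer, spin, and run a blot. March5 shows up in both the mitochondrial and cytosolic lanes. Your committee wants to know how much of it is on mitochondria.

Your pellet probably gives too low an answer. Even a protein anchored four times can come loose while you prepare the sample, and tagged March5 can do so in substantial amounts. One suspect is p97, an extracting ATPase that ignores your protease inhibitors.

So put its inhibitor, NMS-873, into the lysis buffer at 10 µM, and give a matched sample vehicle. Dosing the culture would block real trafficking. Keep things cold and move fast. Discard nuclei, then collect pellets at 3,000 and 100,000 × g, saving the liquid above the second. Compare equal cell equivalents, with TOM20, PMP70 and LDH marking mitochondria, peroxisomes and cytosol. Make sure the three March5 signals add up to the input, and divide the soluble signal by that sum.

Does the inhibitor shrink that number? Then release probably happened after lysis. If it does not, titrate it and test whether waiting increases release. We have no proof of this mechanism, or that the drug helps by itself, so keep intact-cell imaging as your check on location.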